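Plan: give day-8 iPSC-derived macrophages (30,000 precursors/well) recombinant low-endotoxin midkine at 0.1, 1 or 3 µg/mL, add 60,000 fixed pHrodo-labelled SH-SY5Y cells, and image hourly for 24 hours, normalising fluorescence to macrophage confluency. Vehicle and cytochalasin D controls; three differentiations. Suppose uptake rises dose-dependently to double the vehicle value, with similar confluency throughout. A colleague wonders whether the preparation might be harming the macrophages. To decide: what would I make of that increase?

Let's start with harm and ask which way it would push the readout. Sick macrophages generally engulf and acidify less, which lowers pHrodo fluorescence. To get a false doubling through normalisation, we would need confluency to fall by about half, yet it stays similar throughout. Confluency is an imperfect viability measure, but dying neighbours would also supply unlabelled corpses that compete with our targets. Toxicity is therefore a poor explanation.

Now we can consider what else goes into the well. Low-endotoxin protein makes stimulation by contaminants unlikely, and a matched vehicle covers the storage buffer. Midkine at 3 µg/mL is only about 0.2 µM, far too little to acidify buffered medium and light up free targets. The fixed SH-SY5Y cells cannot grow or mount a response to it, and any residual fixative is shared across wells. Cytochalasin D should remove most of the signal, confirming that it depends on engulfment. More acidic phagosomes could add brightness, but pHrodo is already well switched on in mature ones, so this is unlikely to supply the whole doubling.

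Then we have the surfaces. Midkine is a basic, heparin-binding protein, so it can stick to plastic and to the fixed cells. Loss to plastic would mainly weaken our lowest dose. Coating the targets could help macrophages grip them, and there is enough protein for that to contribute. We would still be measuring a real increase in uptake, so this affects the mechanism we can claim.

We should read the result as midkine dose-dependently increasing phagocytosis of dead SH-SY5Y cells, to about twice the vehicle level, with no sign that macrophage damage explains it. If we later want to say that midkine acts on the macrophages themselves, we should compare pretreated, washed macrophages with precoated, washed targets.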